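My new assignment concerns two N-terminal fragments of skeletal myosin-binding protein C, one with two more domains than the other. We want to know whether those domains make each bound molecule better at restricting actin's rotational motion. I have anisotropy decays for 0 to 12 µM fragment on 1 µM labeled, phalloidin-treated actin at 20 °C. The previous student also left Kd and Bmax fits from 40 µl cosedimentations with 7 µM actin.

I could compute occupancies from those fits this afternoon, but I would be trusting apparent constants across a sevenfold dilution. Should just one fragment bind half as much as expected, I could invent or erase a twofold benefit from the extra domains, even with depletion handled correctly. That possibility rests on little evidence, and I cannot tell in advance which fragment, if either, would deviate.

So both get spun again at 1 µM, in 280 µl, using the labeled, stabilized filaments and anisotropy buffer at 20 °C, all the way to 12 µM fragment. The molar ratio of bound fragment to actin becomes my v, and I will plot the inherited predictions alongside it.

After that, the first and final anisotropies give θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], which I will fit to θ(v) = θsat − (θsat − θ0)(1 − v)^n. A larger θ0 − θsat would mean that the domains restrain actin more tightly. A larger n, with convincing curvature, would mean that they reach more protomers. I will check turbidity and interfilament FRET for bundling before believing either.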